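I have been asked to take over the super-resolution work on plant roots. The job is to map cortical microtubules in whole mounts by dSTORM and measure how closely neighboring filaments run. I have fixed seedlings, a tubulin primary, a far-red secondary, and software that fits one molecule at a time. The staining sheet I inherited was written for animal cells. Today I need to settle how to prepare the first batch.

I can't simply copy the sheet's 1-10 µg/mL secondary. Walls force me to illuminate deeper than TIRF, so all that dye would glow out of focus and blink on top of its neighbors. I might reconstruct no filaments at all.

I'll leave the primary near 1 µg/mL and try the secondary at 0.02, 0.04, 0.1 and 0.4 µg/mL, expecting to land around 0.04-0.1. Haze will tell me to dilute further, and gaps appearing along filaments will tell me to back off. Not every lab finds the same thing, so my own roots must decide.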